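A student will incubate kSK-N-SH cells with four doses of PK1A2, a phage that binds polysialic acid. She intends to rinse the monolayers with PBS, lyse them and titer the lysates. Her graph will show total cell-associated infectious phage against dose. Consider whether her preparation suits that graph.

**Where do the plaques come from?** They come from infectious phage on the cells and inside them, since rinsing removes only unbound particles.

**When is that mixture a problem?** It misleads when the aim is to count internalized PK1A2. Even cold acid leaves this phage on these cells, so uptake assays need the full polysialic acid competition protocol and subtraction of an unlysed titer.

**Should she change anything?** No. She wants the cell-associated total, and stripping would discard part of it. She should rinse, lyse and titer as planned.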